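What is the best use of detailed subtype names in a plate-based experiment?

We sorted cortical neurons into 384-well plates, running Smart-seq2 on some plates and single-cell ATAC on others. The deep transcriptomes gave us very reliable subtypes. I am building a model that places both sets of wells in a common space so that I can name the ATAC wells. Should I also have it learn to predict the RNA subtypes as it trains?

Leave that out by default. However reliable your subtypes are, their cross-entropy loss scores only RNA wells. Such an addition generally gives no transfer benefit, and some models, notably GLUE, tend to get worse even on subtypes both assays contain.

Learn the space unsupervised, then fit k-nearest neighbors to the RNA wells, starting at k = 30. Since the effect depends on the model, you can test yours with the loss on and off under matched seeds. Keep it only for a reproducible gain in balanced accuracy on held-out, independently labeled ATAC wells.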